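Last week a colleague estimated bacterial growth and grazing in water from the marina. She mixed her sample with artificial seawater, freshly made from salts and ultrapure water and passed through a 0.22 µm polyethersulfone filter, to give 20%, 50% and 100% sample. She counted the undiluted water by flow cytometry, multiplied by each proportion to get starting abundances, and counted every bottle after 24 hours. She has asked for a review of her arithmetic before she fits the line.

Her starting abundances are sound. They would need correcting if the diluent were filtered coastal seawater, because about a tenth of its prokaryotes, mostly small ones, commonly pass a 0.22 µm membrane and join the diluted bottles. Her diluent was freshly made from salts and ultrapure water, so it had no marine community to carry over. She can take N₀ as the whole-water count times the sample fraction D, calculate ln(Nₜ/N₀)/t, and regress this against D as planned. The intercept estimates growth, and the slope with its sign reversed estimates grazing.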